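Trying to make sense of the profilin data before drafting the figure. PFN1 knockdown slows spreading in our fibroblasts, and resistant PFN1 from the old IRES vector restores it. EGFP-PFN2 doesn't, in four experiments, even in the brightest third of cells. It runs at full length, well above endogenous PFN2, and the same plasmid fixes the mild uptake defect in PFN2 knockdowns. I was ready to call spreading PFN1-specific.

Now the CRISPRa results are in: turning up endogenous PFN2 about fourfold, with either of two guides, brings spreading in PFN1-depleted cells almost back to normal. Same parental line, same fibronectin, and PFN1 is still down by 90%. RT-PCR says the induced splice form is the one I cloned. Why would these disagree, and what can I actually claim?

My bet is the EGFP tag, since both rescues that worked appear to use untagged profilin. Fusions can impair profilin's binding to polyproline partners such as formins and Ena/VASP. Spreading may need those interactions more than the mild uptake defect does, so that rescue doesn't prove full function.

Put untagged PFN2 in the old IRES vector and compare it with PFN1, EGFP-PFN2 and resistant EGFP-PFN1 with the same linker. If untagged PFN2 rescues, the fusion was the problem, and EGFP-PFN1 failing would reinforce that. If it doesn't, titrate expression toward fourfold, and check that PFN2 knockdown abolishes the CRISPRa rescue.

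For now, claim that raising endogenous PFN2 largely compensates for PFN1 depletion in spreading. Drop "PFN1-specific", but don't claim equal potency, or independence from the remaining 10% of PFN1.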